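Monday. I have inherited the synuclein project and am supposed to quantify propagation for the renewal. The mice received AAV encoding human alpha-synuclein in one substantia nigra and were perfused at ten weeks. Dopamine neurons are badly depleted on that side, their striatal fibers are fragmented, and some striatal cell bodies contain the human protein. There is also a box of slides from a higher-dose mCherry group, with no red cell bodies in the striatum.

Before counting, I need to know where that protein was made. Particles carried down the axons could have escaped as the terminals broke apart and then transduced striatal neurons. That could explain every positive cell.

The mCherry slides looked reassuring until I remembered that those axons survived. The same reporter can turn up downstream once a pathway degenerates, so these slides cannot tip me toward propagation, whatever the dose.

What I need most is mCherry vector mixed with the damaging synuclein dose. I will run it beside mCherry alone at the same particle total, plus synuclein alone at damaging and harmless doses, keeping capsid, promoter and timing fixed. Nigral survival will be 100 times the injected-side count divided by the opposite-side count.

If red striatal cells appear only with damage, I will call the spread nonspecific. The case for escaped vector would still be indirect, since cells might absorb spilled mCherry, so I will also probe for transgene RNA.

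For now, the renewal will say that we cannot distinguish protein transfer from vector transfer.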